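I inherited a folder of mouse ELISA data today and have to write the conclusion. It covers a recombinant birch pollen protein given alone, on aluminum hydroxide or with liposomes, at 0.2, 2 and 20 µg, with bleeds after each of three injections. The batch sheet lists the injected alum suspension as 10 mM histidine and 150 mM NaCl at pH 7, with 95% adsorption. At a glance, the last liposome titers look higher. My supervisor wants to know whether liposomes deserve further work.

A rushed conclusion would turn the last bleed into a claim about the whole schedule. Adjuvants can be level early and separate later, so I need all three time points before I say where liposomes lead.

Is alum a fair opponent here? I would doubt it if someone had chased adsorption into an almost salt-free buffer. Aluminum hydroxide prepared that way can hold nearly all the protein and still raise a weak response, making its rival look too good. But the sheet gives 150 mM NaCl in the suspension actually injected, so dilution by the gel is already counted. Ionic strength is half the sum of each ion's concentration times its charge squared, which gives 150 mM from NaCl alone. That concern does not apply, and I have no reason to reformulate or request more mice.

I will do the ordinary analysis. First, I will confirm from the records that aluminum was constant across antigen doses, that the bound protein kept its conformational epitopes, and that mixing, holding and settling were consistent between batches. The adsorption figure goes in the methods as a description of the material.

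Second, I will compare alum with protein alone to establish that the benchmark had an adjuvant effect.

Third, I will log-transform the titers and calculate the ratio of geometric means, liposomes over alum, with a confidence interval for each dose and bleed. Any model spanning the bleeds must allow for repeated sampling of the same mice.

Finally, I will see whether any functional data, such as blocking activity, agree with the ELISA.

If the advantage holds across doses, I will recommend further work on the liposomes and state after which injection it appears. If the intervals leave the ranking open, I will say so. Either way, the alum group stands as a reasonable benchmark.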